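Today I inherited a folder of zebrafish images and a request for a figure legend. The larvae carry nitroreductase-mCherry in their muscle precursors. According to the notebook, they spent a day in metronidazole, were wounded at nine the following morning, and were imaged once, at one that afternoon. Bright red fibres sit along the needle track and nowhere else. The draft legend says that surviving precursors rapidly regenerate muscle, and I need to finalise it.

Four hours is too early, since precursor-derived fibres usually take a day or two. These also lie only where injury meets ablation. My legend will say that they are probably injured fibres that took up mCherry from killed cells, although earlier labelling cannot be excluded. They establish neither survival nor regeneration, so they stay out of the lineage count. To check, I will follow fresh larvae from before wounding through day three, rejecting label that predates injury or appears early and fades, and counting only later, lasting label timed against vehicle controls.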